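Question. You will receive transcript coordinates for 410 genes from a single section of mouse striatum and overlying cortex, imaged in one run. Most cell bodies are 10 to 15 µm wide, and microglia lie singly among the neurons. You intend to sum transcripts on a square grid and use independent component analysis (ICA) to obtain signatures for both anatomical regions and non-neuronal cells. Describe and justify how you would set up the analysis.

Model answer. Batch effects are the customary fear in a decomposition, but one section imaged in one run has no batches to confuse with biology.

The consequential choice is how finely a fixed supply of counts gets divided. Finer division makes each observation purer but emptier. An unmixing method tolerates impurity, since separating overlapping sources is its purpose, but it depends on related measurements fluctuating in step, and nearly empty observations may conceal that.

It is tempting to give each microglial cell a square of its own size. With this kind of panel, however, such squares produce many components describing individual genes, probably because they contain only sparse pieces of cells. The microglial signature could be dispersed, and clustering would suffer.

I would begin at 40 µm, which in mouse brain still yields microglia, astrocytes and endothelial cells as multigene signatures alongside regions. To settle the width, I would grid at 10, 20, 30, 40, 60 and 90 µm, remove bins with under five transcripts, normalize with sctransform and fit about 100 components. After standardizing the loadings within each component, I would call genes with |z| ≥ 3 contributors and plot the shares of components having one, or at most three. I would choose a width well clear of the upturn at the small end, provided that it resolves the regions and shows microglia with several coherent markers.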